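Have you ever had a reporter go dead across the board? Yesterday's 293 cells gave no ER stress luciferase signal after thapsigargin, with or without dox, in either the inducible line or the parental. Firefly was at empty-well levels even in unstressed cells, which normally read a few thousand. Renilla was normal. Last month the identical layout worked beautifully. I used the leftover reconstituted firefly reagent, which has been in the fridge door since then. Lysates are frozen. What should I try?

Your firefly reagent has almost certainly gone off. Reconstituted luciferin reagent keeps poorly at 4 °C, and a month in the fridge door could well finish it. Losing even the basal signal in both lines points away from thapsigargin or dox, while normal Renilla, which uses a separate substrate, says that transfection and lysis worked.

Reconstitute fresh substrate and let it reach room temperature. Thaw a few lysates, including an unstressed and a thapsigargin-treated pair, and read them with old and fresh reagent side by side. Use your usual volumes, typically 20 µl lysate to 100 µl reagent in a standard dual assay. Include a known positive if you have one, such as last month's lysate or purified luciferase. Take lysate that hasn't been assayed, because the Renilla reagent quenches firefly.

- If fresh reagent restores the signal, reread the whole set for both luciferases, with freshly prepared Renilla reagent too. Lysates normally tolerate a freeze and thaw, so you shouldn't need to repeat the experiment.
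- If the positive glows but yesterday's lysates stay dark, suspect that the reporter plasmid was omitted, mixed up or a bad prep, assuming you cotransfect it. Check it by digest, then transfect again with last month's prep and a constitutive firefly plasmid in separate wells.
- If the positive is dark too, check that the firefly injector is primed and dispensing, and that the right protocol is loaded. Adding reagent by hand and reading immediately will expose an injector fault.

Freeze the remaining new firefly reagent in single-use aliquots at −80 °C, protected from light, where it should last for months. Thaw them in room-temperature water and mix well, as heat damages the reagent. If you have to order more, keep the lysates at −80 °C while you wait, and save a few aliquots of a bright one to test the reagent before future plates.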